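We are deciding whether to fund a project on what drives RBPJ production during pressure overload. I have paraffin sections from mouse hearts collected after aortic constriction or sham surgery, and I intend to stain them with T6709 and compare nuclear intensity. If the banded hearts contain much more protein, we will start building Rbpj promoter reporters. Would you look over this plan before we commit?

Your baseline is sham heart, where T6709 usually shows almost nothing although RBPJ is present. That clone's signal rises with Notch activation, so banding could mimic new protein production and launch your promoter project on a false premise. Stain adjacent sections with Cell Signaling's D10A4, a rabbit monoclonal against total RBPJ, and base the decision on that. Expect little change. A rise confined to T6709 points to activation. This pattern has not held uniformly across labs, so verify it in your own sham and banded tissue before spending the money.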